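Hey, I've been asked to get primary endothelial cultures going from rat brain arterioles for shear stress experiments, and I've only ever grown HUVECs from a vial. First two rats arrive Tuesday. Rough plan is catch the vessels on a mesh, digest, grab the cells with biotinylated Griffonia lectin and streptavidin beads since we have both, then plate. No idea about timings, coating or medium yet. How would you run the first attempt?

I'd skip the beads on Tuesday and select with puromycin. In rat brain arteriole digests, Griffonia lectin can bind smooth muscle and miss endothelium, so you could plate the wrong cells. This varies between labs and may depend on the enzymes, so co-stain some dissociated cells with lectin and anti-rat CD31 before ever selecting with it. The lectin also grabs microglia and macrophages, and vessel fragments establish much better than single cells. Brain endothelium pumps puromycin out, while most contaminants die.

On Monday, coat two to four wells of a 24-well plate with collagen IV (100 µg/mL) and fibronectin (50 µg/mL). Make DMEM/F12 with 20% plasma-derived serum (FBS will do), 1 to 2 ng/mL bFGF, 100 µg/mL heparin and gentamicin.

Pool both brains, keeping them cold, and roll off the meninges on sterile filter paper. Gently Dounce the cortices, spin through 20% BSA at 1,000 g for 20 minutes to remove myelin, and catch the vessels on 70 to 100 µm mesh. Pre-wet plastics with BSA, since vessels stick. The mesh enriches for arterioles but keeps venules too.

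Digest in 1 mg/mL collagenase/dispase with DNase at 37°C for 30 to 45 minutes, stopping at short, beaded fragments. Wash and plate densely with 3 to 4 µg/mL puromycin for two days, halving it if the endothelium suffers. Plate the mesh flow-through too, as a capillary backup.

Expect outgrowth within three days and confluence in seven to ten. Confirm with VE-cadherin and smooth muscle actin, and try CD31 beads if contamination persists. These dedifferentiate faster than HUVECs, so seed flow slides at passage one and ramp the shear gradually.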